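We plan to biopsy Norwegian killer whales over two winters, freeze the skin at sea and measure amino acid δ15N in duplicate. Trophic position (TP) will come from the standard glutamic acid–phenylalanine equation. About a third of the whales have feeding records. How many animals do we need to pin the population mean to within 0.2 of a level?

Your target depends on a conversion whose constants come from other organisms. When a borrowed constant is wrong, every sample inherits the error, and replication only tightens the interval around the wrong answer.

Here the constant is 7.6‰ per trophic step. In these whales the gap widens less, partly because phenylalanine itself appears to become enriched. However many you dart, you would get a mean near 2, about two levels too low.

Proline gives plausible values in Norwegian killer whale skin: TP = 1 + (Pro − Phe − 3.1)/4.5. Other labs' results are mixed, and it can misrank species, so test it on skin from your recorded feeders, expecting one plus the diet-weighted mean TP of their prey. Even then, drop the 0.2 target. Uncertainty is about 1.5 levels at TP 4, and much of it is shared among animals.

Size the project for comparisons within this population and tissue instead. Threonine won't dependably reveal modest dietary differences, so budget for clustering multi-amino-acid profiles, with enough whales of known diet to label the clusters.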